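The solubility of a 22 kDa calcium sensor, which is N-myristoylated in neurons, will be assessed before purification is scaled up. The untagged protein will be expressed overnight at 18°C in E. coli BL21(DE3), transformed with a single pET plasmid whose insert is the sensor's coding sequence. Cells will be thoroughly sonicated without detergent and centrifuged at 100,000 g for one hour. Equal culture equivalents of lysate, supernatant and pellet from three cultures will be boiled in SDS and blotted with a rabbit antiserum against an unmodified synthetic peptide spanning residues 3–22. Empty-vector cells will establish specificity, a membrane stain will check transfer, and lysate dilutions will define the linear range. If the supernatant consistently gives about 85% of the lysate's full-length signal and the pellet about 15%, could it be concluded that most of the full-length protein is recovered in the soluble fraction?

The antiserum recognizes residues close to the glycine that carries myristate in neurons. If the sample contained both modified and unmodified protein, and the antibody detected the modified form poorly, a membrane-bound population could be undercounted in the pellet. That requires myristoylation to occur in these cultures. E. coli has no N-myristoyltransferase, and the only plasmid supplies just the sensor, so there is no route to such a mixture. Variable removal of the initiating methionine lies outside residues 3–22, and boiling in SDS should expose the epitope similarly in every fraction.

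Insoluble material could also be mistaken for soluble protein if it failed to sediment. An hour at 100,000 g clears inclusion bodies and nearly all membrane fragments, however, and no detergent is present to disperse them. Small oligomers could remain, but they belong to the soluble fraction as it is defined here. Any cells surviving sonication would enter the pellet and make solubility look lower than it is.

The remaining risks concern measurement, and the design covers them. Empty-vector cells establish the band's identity, the membrane stain reveals uneven transfer, and the dilution series guards against saturation. Equal culture equivalents make the fractions directly comparable. Moreover, the supernatant and pellet together account for the lysate signal, which argues against an appreciable amount being lost in an incompletely resuspended pellet. Blot quantification is approximate, but an error of even ten percentage points would leave a clear majority soluble, and agreement across three cultures makes a chance result unlikely.

The conclusion would therefore be justified with high confidence. Most of the full-length protein is recovered in the soluble fraction under these expression and lysis conditions. That statement describes the unmyristoylated bacterial product, and makes no claim about its calcium binding or the distribution of the modified sensor in neurons. Those are separate questions from the recovery being measured. The assessment should go ahead as designed, and the stated result would support scaling up purification from the supernatant.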